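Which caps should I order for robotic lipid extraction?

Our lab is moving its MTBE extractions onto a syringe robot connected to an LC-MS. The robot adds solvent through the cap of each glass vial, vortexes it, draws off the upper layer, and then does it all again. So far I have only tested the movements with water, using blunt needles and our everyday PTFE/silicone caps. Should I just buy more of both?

Best answer: Order plain PTFE discs with no backing, plus a conical side-port needle (point style 5). Repeated piercing cracks the PTFE face of your current septa, and vortexing then washes MTBE over the silicone behind it. The extracted polysiloxanes can suppress lipid ionization and waste fragmentation scans. Expect plain discs to shrink those peaks roughly a hundredfold, though you should confirm this on your own system with pierced, vortexed blanks. The discs do not reseal, but they work if you keep vials near 4°C and process them promptly. The needle matters because blunt tips can punch out fragments that clog the syringe.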